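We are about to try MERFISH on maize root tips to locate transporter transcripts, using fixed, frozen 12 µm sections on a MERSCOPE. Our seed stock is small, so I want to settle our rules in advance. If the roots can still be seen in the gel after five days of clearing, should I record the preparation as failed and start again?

A quick verdict of failure could throw away usable slides. Fixed, frozen 10 µm sections of young wheat inflorescences give good MERFISH data while still visible. That may or may not carry over to maize roots, so try one pilot with spare sections.

Digest with proteinase K for one day at 47 °C, clear without enzyme for one to four days at 37 °C, inspect autofluorescence and DAPI staining, and image. Compare detections per gene barcode with detections per blank barcode, which targets no RNA. If expected genes far exceed blanks, carry on with visible roots.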